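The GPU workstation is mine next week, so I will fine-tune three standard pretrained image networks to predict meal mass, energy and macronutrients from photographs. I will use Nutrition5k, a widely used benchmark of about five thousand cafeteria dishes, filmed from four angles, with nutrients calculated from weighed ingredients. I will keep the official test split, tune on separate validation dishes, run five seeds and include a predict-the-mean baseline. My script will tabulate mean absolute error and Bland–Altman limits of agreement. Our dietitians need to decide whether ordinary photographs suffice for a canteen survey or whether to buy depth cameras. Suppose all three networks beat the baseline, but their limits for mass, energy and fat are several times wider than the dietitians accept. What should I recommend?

Bland–Altman limits are the mean error plus or minus 1.96 standard deviations, and that error includes mistakes in the reference values. Three networks scored against the same labels can therefore fail together without photographs being the cause.

Nutrition5k plates were built up ingredient by ingredient, with weights logged as the plate changed. A faulty entry can carry into later scans, and because nutrients are calculated from weights, it can corrupt mass, energy and fat together. The dataset does contain implausible ingredient weights. For illustration, among 500 test dishes with an error standard deviation of 40 g, one label wrong by 3,000 g adds about 18,000 to a variance of 1,600. The standard deviation becomes 140 g, widening the limits three and a half times, while mean absolute error rises only 6 g. Every network could still beat the baseline, and all five seeds would agree.

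Successive scans of one plate are also near duplicates. The official split keeps them together, however, and leakage would flatter test performance, so it cannot explain wide limits. Real visual ambiguity could. Added food covers earlier ingredients, height is hard to judge, and absorbed oil is nearly invisible. Depth helps with volume, but ten grams of oil adds ninety kilocalories with almost no change in shape, so better cameras might still miss the tolerance.

The recommendation should be to hold the purchase, since that table alone would establish neither that photographs fail nor that depth succeeds. Label error is a credible risk, although its share of the spread is uncertain. Save per-dish predictions, check ingredient weights against images using plausibility rules applied to every dish regardless of its error, and report limits with and without demonstrably faulty records. If the limits remain too wide, compare models with and without depth on the same audited dishes from the overhead depth subset. Cameras are worth buying only if that comparison brings agreement within the range the dietitians accept.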